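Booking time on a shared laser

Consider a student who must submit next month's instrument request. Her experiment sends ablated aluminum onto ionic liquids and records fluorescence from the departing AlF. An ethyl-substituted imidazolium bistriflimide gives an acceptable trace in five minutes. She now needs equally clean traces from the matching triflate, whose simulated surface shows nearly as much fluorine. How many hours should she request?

Budget from the measured AlF response of each anion. Expect triflate to give a fraction r = 0.07–0.10 of the bistriflimide signal. Both expose CF₃ groups, but anion chemistry can override that resemblance tenfold. Conversely, tetrafluoroborate roughly equals bistriflimide with much less fluorine exposed.

Multiply averaging time by 1/r when signal shot noise dominates, or 1/r² when background dominates. At r = 0.07, five minutes becomes about 70 minutes or 17 hours per trace. Because this ratio is not established across instruments, the student should run a short pilot on both liquids before booking.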